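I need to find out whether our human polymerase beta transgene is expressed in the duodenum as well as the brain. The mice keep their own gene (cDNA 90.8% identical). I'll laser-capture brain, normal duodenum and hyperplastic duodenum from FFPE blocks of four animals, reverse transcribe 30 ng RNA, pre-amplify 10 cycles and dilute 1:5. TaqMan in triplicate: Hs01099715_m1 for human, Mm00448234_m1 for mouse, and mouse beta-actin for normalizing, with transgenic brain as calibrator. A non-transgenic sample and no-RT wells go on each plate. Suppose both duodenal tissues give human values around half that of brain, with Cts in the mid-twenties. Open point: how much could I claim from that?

With the planned controls negative, I could claim that the human transgene is transcribed in both normal and hyperplastic duodenum, at roughly half the brain level relative to beta-actin.

At 90.8% identity, could the human assay be counting mouse mRNA? That is about one difference every eleven bases, so several mismatches would be expected across two primers and a probe, usually enough to discriminate well. More directly, the non-transgenic sample contains the mouse transcript and no human one. If cross-reaction explained the duodenal signal, that sample would give a comparable human-assay Ct. If it is blank or many cycles later while its mouse assay amplifies normally, the mouse contribution is negligible. A ten-cycle gap would put it at roughly 0.1%. The design already settles this, and the no-RT wells likewise cover signal from transgene DNA.

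Cts in the mid-twenties after ten pre-amplification cycles and dilution are a credible signal, and all tissues go through the same processing. I'll calculate ΔΔCt against transgenic brain, average the technical triplicates, and show the four animals individually with their spread.

A twofold difference is only one cycle, and actin levels vary between tissues, so “about half” is the appropriate precision. The claim concerns mRNA, and the human and mouse assays should each be compared across tissues separately. The duodenum expresses the transgene, with no evident difference between normal and hyperplastic regions.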